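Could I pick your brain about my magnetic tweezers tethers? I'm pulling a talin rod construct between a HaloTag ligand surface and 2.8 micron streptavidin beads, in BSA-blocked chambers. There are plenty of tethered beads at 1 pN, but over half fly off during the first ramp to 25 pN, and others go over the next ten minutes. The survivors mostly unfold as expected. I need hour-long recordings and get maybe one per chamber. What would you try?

My best bet is that the biotin-streptavidin link is failing. A properly anchored HaloTag should hold for hours at 25 pN, whereas streptavidin's lifetime depends strongly on pulling geometry, and commercial beads offer a mixture of orientations.

To check, compare your construct on your current beads and a fresh lot. If you can, also pull a Halo-anchored DNA tether with a multiple-biotin handle. If that survives, your surface is sound.

1. If the bead end is weak, try fresh beads washed three times to remove free streptavidin. The stronger fix is two tandem AviTags or a short DNA handle with several biotins, so one unbinding event doesn't end the recording.
2. If the multiple-biotin control also fails, suspect the ligand layer. Use fresh silane and dry, freshly dissolved reactive ligand, and keep Tris out of amine coupling steps.
3. Some tethers may be adsorbed protein, which holds at 1 pN and then peels off. Pretreat the construct with excess free Halo ligand, and run a chamber without protein too. If either gives many tethers, switch to PEG passivation and add about 0.05% Tween 20.

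For the next run, let the construct react for 30 minutes, wash thoroughly, and add blocked beads. Pull at 10 to 15 pN for a minute to clear weak attachments, then choose survivors with a single talin fingerprint. Track as many as possible together, because the magnets also load beads outside your field of view. Keep high-force excursions brief, and resist adding much more protein, which brings double tethers.

If you need the whole hour near 25 pN, I'd go covalent at both ends, keeping Halo on the glass and adding SpyTag to bind SpyCatcher-coated beads.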